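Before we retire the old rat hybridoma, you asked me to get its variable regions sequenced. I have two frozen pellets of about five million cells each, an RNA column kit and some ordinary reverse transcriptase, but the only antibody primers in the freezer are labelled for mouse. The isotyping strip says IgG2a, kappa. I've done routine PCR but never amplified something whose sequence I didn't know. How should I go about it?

I'd use 5′ RACE, which needs only the known constant regions. Mouse variable region primers can miss rat genes and overwrite the ends of those they amplify.

- Extract RNA from one pellet and keep the other in reserve.
- Order nested reverse primers for rat IgG2a CH1 and rat kappa constant regions, plus a template switching enzyme mix, its oligo and the matching forward primer. Ordinary reverse transcriptase may switch poorly.
- Reverse transcribe 0.1 to 1 µg of RNA with oligo(dT), then amplify each chain separately for about 30 cycles with a proofreading polymerase. Use the inner primer if the product is weak or messy.
- Gel purify bands around 500 to 700 bp, clone them, and sequence about ten colonies per chain.
- Use IgBLAST or IMGT/V-QUEST to identify productive rat rearrangements. Fusion partners can contribute their own chains, notably a nonproductive mouse kappa from Sp2/0 or a productive rat kappa from Y3.

Your existing enzyme will work for classical RACE if you tail the cDNA with terminal transferase. If time matters more than cost, send a pellet to a hybridoma sequencing service.

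Before retiring the line, express the recovered pair and confirm that it binds like the original. Keep a few viable vials frozen regardless.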